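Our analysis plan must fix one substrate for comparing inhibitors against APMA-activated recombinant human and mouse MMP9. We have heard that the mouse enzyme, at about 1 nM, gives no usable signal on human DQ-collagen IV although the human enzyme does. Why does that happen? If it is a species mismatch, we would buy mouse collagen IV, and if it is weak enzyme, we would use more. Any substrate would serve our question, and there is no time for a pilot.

The cause is unknown. A species difference is possible, as is a weaker preparation that registers only on easier substrates, and neither mouse collagen IV nor a higher dose is an established remedy.

We will therefore use DQ-gelatin, which both enzymes cleave. Reactions will contain 25 µg/ml substrate, starting with 0.25 nM human or 1 nM mouse enzyme, and will be read at 485/520 nm after 30 minutes. Wherever uninhibited signal clearly exceeds the no-enzyme blank, we will fit potencies from 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. Gelatin is the only substrate we will order.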